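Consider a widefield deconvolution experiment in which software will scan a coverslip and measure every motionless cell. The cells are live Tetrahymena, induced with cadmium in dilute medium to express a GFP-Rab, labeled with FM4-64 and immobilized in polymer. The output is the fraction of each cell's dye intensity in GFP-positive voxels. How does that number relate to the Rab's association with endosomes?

Let the ordinary labeled compartments hold dye intensity E, of which a fraction m overlaps GFP. Cells mounted this way can also develop apparent multivesicular phagosomes that accumulate dye. Give these intensity P and overlapping fraction q. The software sums both, so it reports

M = (mE + qP)/(E + P).

Subtracting m gives

M − m = (q − m)P/(E + P).

Structures without the Rab therefore lower M, while those with q above m raise it. This holds whatever causes them, and scanning more cells does not average it away. Indeed, qualitative evidence indicates that affected cells become more frequent the longer a slide sits, notably in polyethylene oxide.

The shift vanishes as P approaches zero, so review the dye images, scan early and save slide ages. Compare an aging slide with fresh mounts of the same labeled culture to learn whether mounting is responsible. Selecting cells with little P is workable, but it may also select cells with unusual m, so better accuracy is not assured.

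If the structures remain rare, keep automatic sampling. If they increase only on the aging slide, first shorten the scans and change slides more often.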